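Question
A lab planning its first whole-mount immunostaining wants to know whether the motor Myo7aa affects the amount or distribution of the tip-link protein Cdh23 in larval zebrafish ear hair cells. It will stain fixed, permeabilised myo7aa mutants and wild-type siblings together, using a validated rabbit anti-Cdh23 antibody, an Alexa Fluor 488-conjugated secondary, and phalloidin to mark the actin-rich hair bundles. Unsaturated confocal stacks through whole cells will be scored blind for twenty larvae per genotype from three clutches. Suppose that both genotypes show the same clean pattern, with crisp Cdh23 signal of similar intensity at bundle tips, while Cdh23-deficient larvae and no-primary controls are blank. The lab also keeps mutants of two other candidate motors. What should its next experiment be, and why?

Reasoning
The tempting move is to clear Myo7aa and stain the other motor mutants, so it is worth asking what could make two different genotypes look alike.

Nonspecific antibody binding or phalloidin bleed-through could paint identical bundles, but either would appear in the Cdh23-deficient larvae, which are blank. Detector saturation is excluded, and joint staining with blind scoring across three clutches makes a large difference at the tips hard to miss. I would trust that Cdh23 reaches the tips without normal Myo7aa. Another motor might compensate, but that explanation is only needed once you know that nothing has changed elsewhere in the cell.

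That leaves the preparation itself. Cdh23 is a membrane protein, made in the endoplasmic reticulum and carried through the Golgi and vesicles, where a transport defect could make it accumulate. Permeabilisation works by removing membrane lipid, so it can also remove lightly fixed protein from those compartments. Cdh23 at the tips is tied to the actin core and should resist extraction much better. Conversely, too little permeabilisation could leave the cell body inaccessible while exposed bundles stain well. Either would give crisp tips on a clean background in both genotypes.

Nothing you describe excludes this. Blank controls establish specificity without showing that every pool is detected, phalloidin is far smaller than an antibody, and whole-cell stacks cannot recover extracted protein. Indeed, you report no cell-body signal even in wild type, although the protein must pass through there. Would that pool show even in a perfect preparation? At the tips, Cdh23 is packed into tiny spots, whereas protein in transit is spread through a far larger volume. A conjugated secondary puts only a modest number of fluorophores on each molecule, so the cell body could easily sit at background with everything preserved and accessible. That explanation needs no fault in the preparation, and it seems the likelier one. Antibody has already crossed tissue to enter the enclosed ear, and ordinary fixation should hold much of so large a protein in place. Changing detergent would not cure a shortage of signal.

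If wild-type cell bodies are below detection, the mutants could have lost most of that pool and look identical, provided enough protein still arrives to fill the few sites at the tips. Whether they have is unknown, and the other motor mutants would be stained with the same blind spot.

I would therefore repeat the myo7aa and sibling comparison with peroxidase and fluorescent tyramide amplification, scoring cell bodies separately from tips. First adjust development on wild type until cell-body signal is clear without plateauing, then use those conditions for every genotype. Carry Cdh23-deficient larvae through the same procedure, since amplification also raises background. The other motors should wait for that result.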